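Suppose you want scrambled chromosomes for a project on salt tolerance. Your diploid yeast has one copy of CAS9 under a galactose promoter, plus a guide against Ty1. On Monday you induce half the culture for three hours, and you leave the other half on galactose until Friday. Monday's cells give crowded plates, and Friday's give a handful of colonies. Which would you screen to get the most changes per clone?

You might vote for Friday, until you discover that most of those colonies lack CAS9. Then you might call them untouched. Both guesses fail, probably because cutting itself throws out the gene. A cell takes some damage, loses its nuclease and stops changing, while those that carry on cutting mostly die. Expect about three alterations per clone on either day.

So induce for two to four hours, move to glucose, and enjoy having live cells. Keep Friday's colonies too. The evidence is still slim, so sequence a few of each.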